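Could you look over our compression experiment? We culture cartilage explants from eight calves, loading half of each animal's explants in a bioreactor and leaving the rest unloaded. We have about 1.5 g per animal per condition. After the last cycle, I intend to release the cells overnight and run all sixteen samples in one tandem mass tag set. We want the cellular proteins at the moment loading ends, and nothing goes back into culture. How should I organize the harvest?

Fix the explants lightly as they leave the bioreactor. Otherwise, the cells spend a night alive and unloaded, losing their loading response while raising stress proteins and cholesterol synthesis enzymes. Unloaded controls cannot recover a difference that has faded. A brief digest with a translation blocker also falls short, because signaling continues and short-lived proteins decay.

1. Cut the explants into small fragments and place them straight into 0.1% paraformaldehyde for 2 hours at 4°C. Wash in PBS. Histology's 4% may crosslink too heavily for good recovery.
2. Prepare high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin for both enzymes.
3. Incubate at 37°C in 0.1% pronase for 1 hour, then agitate overnight in 0.1% type I collagenase. The fixed tissue will still give up its cells.
4. Filter at 100 µm, spin at about 300 × g for 5 minutes, wash well in PBS, and snap-freeze for storage at −80°C.
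5. Extract in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. Reduce, alkylate, acidify and load onto S-Trap columns. Add trypsin at 1:10 by weight for 2 hours at 47°C.
6. Label the peptides and check labeling efficiency before pooling, since fixative and tags both react with amines. This preparation gives roughly 7,000 proteins by data-independent acquisition, although your depth will depend on fractionation.

Rehearse on spare explants from several calves, fixing one portion before digestion and another afterward. The first should keep BNIP3 and CDKN1C and contain much less HMOX1, NOS2 and MMP3. If it does not, fix sooner and cut smaller.

How closely fixed cells match undigested tissue has not been established, so regard this as an approximate snapshot. Be particularly careful with surface proteins such as integrins, which the enzymes may still clip.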